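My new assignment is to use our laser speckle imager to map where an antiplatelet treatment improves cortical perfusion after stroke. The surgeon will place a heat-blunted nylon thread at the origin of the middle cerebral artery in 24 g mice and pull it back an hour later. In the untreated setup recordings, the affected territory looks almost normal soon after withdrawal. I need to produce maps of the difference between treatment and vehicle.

Those nearly normal control images worry me. A bare thread stops blood mainly by occupying the vessel, and more than four-fifths of flow can return once it leaves. Finer spatial detail will not reveal much rescue where little is missing, so my difference maps could be blank despite an active drug.

I want the thread to activate platelets too. After blunting and disinfection, I will give it repeated dips in a 1 mg/ml fibrillar collagen suspension and let it air-dry. I am aiming for about 5 µg per thread, measured as a batch's dry weight gain divided by its count. We will avoid heparin.

Recovery might then stall at roughly a third of the starting level, although that is a provisional Doppler figure and speckle values may differ. I will check using vehicle-treated mice and equally thick coated and bare threads. Within a fixed region, I will calculate 100 × signal / preocclusion baseline, require less than 20% during the 60-minute occlusion, and image for another hour. Treatment mapping can start once coating reliably leaves that region underperfused.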